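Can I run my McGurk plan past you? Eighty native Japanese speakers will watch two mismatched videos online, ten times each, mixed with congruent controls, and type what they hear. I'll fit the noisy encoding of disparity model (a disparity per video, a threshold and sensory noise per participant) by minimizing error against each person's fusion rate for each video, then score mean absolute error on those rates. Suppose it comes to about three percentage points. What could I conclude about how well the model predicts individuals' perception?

The model sets fusion probability by taking a person's threshold minus the video's disparity, dividing by their sensory noise, and passing that through a cumulative normal. Each participant therefore gets two free parameters, and you are giving each just two fusion rates. Overall, that is 162 nominal parameters for 160 observations.

Once the disparities differ, threshold and noise can reproduce almost any pair of rates, provided the person fuses more on the lower-disparity video. The leftover error will mostly come from people with the reverse ordering, or from parameter bounds. And with ten trials, a rate near 50% has a standard error of about 16 points, so the fit will be absorbing sampling noise too.

Three points would therefore tell you almost nothing about prediction, since a close fit is largely built in. I'd add videos, perhaps eight or more, estimate disparities from other participants, and predict each person's rate on a video left out of their fit. Then see whether that error beats a simple baseline using participant and video averages.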